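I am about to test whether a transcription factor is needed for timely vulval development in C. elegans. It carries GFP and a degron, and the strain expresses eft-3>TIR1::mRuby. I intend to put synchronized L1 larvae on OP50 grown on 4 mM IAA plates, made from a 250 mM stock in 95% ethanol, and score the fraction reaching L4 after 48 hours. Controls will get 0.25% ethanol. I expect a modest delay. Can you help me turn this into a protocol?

A quick result could blame your factor for a delay caused by hunger. At about 4 mM, OP50 lawns grow more poorly with IAA or naphthaleneacetic acid (NAA) from ethanol than with NAA's potassium salt, K-NAA, from water. The solvent, the free-acid form or both are probably responsible.

1. Dissolve K-NAA in water at 250 mM and keep it at 4°C. Once the agar has cooled to about 50°C, add 4 mL per liter for 1 mM. Pour plain plates as its control.

2. Pour IAA plates too, with an ethanol control for each dose. Multiply the stock's ethanol percentage by the final auxin concentration and divide by the stock concentration. You need 0.38% for 1 mM and 1.52% for 4 mM, so your planned control has only a sixth of the ethanol it should.

3. Image the vulval cells after 0, 30, 60 and 120 minutes of exposure. Subtract background and divide by the untreated mean. With your receptor transgene, 1 mM should nearly clear a reporter from these larval cells within an hour, but measure your own protein.

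4. Compare untreated tagged larvae with and without TIR1. Depending on the target, the receptor alone removes anything from no detectable amount to almost half, or up to roughly 70% with the mIAA7 degron.

5. Pilot the L4 score on both auxins and their controls, including untagged worms. For unknown reasons, IAA and K-NAA can give different phenotypes, even arrest on one and none on the other. Neither is consistently better, so this step matters most if the delay is slight or absent.

6. Should you need 4 mM IAA, seed plain, ethanol-only and auxin plates identically and inspect them. Where lawns differ, first try giving each the same amount of concentrated bacteria.

Use 1 mM K-NAA for the full experiment unless IAA reveals the delay better with equal food, and increase the dose only if too much protein remains.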